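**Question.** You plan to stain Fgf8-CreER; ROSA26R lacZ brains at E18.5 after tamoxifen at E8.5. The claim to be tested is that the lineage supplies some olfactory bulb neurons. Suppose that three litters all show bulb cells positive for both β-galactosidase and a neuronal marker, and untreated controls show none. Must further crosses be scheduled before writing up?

**Model answer.** Ancestry is being read from a label that may reach only some descendants. That misleads when unlabeled tissue is taken to contain none. Poorly timed Cre can leave such gaps, and ROSA26R itself appears to miss some neurons in this lineage, for unknown reasons. Labs' results vary, so a claim of absence would need checks of recombination and then a neuronal reporter.

This claim, however, depends entirely on cells that stain. Overlooked neurons could only add to the contribution, and the controls address tamoxifen-independent label. No further crosses are needed. Report from the three litters that the lineage supplies neurons to the bulb.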